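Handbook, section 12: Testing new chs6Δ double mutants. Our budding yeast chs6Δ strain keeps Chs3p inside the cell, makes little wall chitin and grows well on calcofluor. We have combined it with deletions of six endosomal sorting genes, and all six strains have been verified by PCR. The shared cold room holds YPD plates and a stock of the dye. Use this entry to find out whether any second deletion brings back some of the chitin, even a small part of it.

A small recovery counts here, and YPD with 50 µg/mL calcofluor can hide one.

1. Use synthetic complete agar, where cells reportedly make more chitin.
2. Buffer with 70 mM potassium phosphate, pH 7.0, because the dye otherwise precipitates.
3. Add 50 µg/mL calcofluor. Avoid escalating on YPD, where 100 µg/mL can inhibit trafficking mutants without extra chitin.
4. Spot dilutions beside chs6Δ, with and without dye, to identify dye-dependent inhibition.
5. Supporting evidence is limited, so first check that chs6Δ apl6Δ (weak suppressor) is inhibited and chs6Δ apl1Δ (no added chitin) is spared.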